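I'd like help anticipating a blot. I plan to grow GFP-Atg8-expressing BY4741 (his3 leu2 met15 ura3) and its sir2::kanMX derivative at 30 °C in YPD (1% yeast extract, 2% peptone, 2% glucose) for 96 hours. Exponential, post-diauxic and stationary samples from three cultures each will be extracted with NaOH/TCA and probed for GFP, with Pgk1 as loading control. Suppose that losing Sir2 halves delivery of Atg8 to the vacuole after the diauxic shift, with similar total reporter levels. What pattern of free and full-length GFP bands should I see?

When GFP-Atg8 reaches the vacuole, the Atg8 portion is degraded while the compact GFP resists proteolysis. Your antibody will therefore detect full-length fusion at about 40 kDa and free GFP at about 27 kDa. Free GFP divided by the sum of both bands reports cumulative delivery, with Pgk1, at about 45 kDa, confirming comparable loading.

Could the auxotrophies distort this over 96 hours? Running out of leucine or methionine can affect autophagy, but to mislead you it would need to occur in these cultures and affect the strains differently. YPD supplies amino acids and uracil from yeast extract and peptone, and the shift you are following is driven by glucose exhaustion. Both strains also carry the same four markers, and the kanMX deletion restores none of them. They should not change the comparison.

During exponential growth, autophagy is low, so little reporter will be cleaved. After the diauxic shift, delivery increases and free GFP builds up. Because total reporter is similar, whatever the mutant fails to deliver remains in the upper band. As a rough illustration, if the wild type reaches 40% free GFP and 60% full-length, the mutant would show about 20% and 80%. The lower band will thus give the clearer difference, provided the exposure is unsaturated. The gap could narrow somewhat late on if the wild type processes most of its reporter.

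Expect a dominant full-length band with little or no free GFP in both exponential samples. In post-diauxic and stationary samples, free GFP should increase in both strains, but the sir2 deletion should show roughly half as much as the wild type, with a correspondingly stronger full-length band and similar summed signal relative to Pgk1.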